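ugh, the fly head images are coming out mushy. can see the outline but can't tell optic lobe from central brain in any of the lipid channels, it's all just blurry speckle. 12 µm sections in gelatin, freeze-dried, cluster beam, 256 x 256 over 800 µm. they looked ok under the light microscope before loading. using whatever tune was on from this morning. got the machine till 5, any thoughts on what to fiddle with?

My bet is too few counts per pixel, possibly with a broad beam on top. Your pixels are about 3 µm, which may be well below the spot size on this morning's tune.

1. Bin your existing data 4 by 4 and sum the strong lipid peaks, or view m/z 184 in positive mode or 255 and 281 in negative. If anatomy appears, it's counts. Rerun at 128 by 128 with four times the dose per pixel.
2. Spend ten minutes imaging a grid at sample height. If edges spread over more than about 10 µm, check height, focus and stigmation, then try a smaller aperture. Recheck the current afterwards, since you'll lose some.
3. Look at the tissue spectrum. Broad or drifting peaks suggest charging, so adjust charge compensation and check the holder contact. If silicone (73, 147) dominates, sputter lightly and reimage.
4. If the grid is sharp and counts are good, lipids may have spread during mounting or drying, which light microscopy won't show. Lipid signal out in the gelatin is the giveaway. Try a brief sputter, then another section.

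Test on a spare head, and save the last hour for one long run on your best. If smearing persists, go frozen-hydrated next time. Both regions share most major lipids, so an overlay of minor peaks may separate them best.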